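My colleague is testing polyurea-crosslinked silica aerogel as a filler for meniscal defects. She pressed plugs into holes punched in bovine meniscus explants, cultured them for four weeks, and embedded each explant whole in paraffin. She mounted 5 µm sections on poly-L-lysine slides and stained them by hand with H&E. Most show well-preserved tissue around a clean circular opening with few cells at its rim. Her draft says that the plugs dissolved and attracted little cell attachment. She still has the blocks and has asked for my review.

Most people would first repeat the stain on silane or Superfrost slides to see whether the openings persist. They probably would, and the agreement would mislead. This aerogel withstands embedding and sectioning, yet readily falls off both of those surfaces, as well as poly-L-lysine, in the early staining steps. It may carry attached cells away too, so neither claim in the draft is supported yet.

The essential change is to recut onto egg albumin-coated glass, which can keep the aerogel in place until the coverslip is on. I recommend the following.

1. Check the harvest notes for each plug's presence, size and condition, and record these at all future harvests. They show what went into processing.
2. Embed an unused plug as a reference.
3. Ask for egg albumin by name, and take extra 5 µm sections, as the hard plug may not slice uniformly at first.
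4. Stain one explant section and one reference section before the rest. Support for albumin is limited, so retention needs confirming in these specimens.
5. Examine that pair while still in wax and again once coverslipped. Absence in wax suggests loss at the microtome or during transfer. Disappearance afterward indicates failed adhesion.
6. If the plugs stay on, stain the batch and tell the scorer which coating was used. Aerogel picks up some dye by itself and may show knife striations, darker patches and unfocused regions, so keep the reference at hand.
7. Where a block cannot be recut, score the surrounding meniscus and enter the plug area and any disturbed rim as not assessable. An opening alone is no evidence of dissolution.

The revised draft can describe cells lying against retained plugs. It should not infer growth into the pores, which are nanometers wide and beyond the resolution of her microscope.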